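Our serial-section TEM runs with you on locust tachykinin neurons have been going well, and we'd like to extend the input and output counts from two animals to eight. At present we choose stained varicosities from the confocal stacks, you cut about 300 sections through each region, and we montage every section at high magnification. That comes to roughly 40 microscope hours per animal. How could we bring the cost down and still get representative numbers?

I'd image less per animal and keep all eight, since variation between animals usually limits precision most.

1. Subsample your two existing datasets to find how few varicosities give a stable input to output ratio.
2. Follow profiles in low magnification overviews and reserve high magnification for the labeled ones. Dropping full montages is probably the biggest saving.
3. Test scoring every second section against your complete counts, checking that small synapses aren't lost.
4. Cut shorter series that still span whole varicosities and their connecting stretches, which can also carry synapses. Choose them systematically from a random start so large, bright ones aren't favored.
5. If your stain is for tachykinin, it may miss peptide-poor branches that make clear-vesicle output synapses. That's uncertain in locusts, so sample those branches in one dye-filled cell, or report your counts as covering peptide-rich regions only.

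If you only need densities and ratios, disector pairs at many sites are cheaper still and also catch inputs on thin neurites, but won't give counts per varicosity. Keep all grids so ambiguous contacts can be revisited.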